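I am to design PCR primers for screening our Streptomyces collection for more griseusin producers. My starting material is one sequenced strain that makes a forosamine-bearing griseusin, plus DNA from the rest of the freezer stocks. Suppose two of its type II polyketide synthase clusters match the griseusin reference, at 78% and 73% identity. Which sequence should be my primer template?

Choosing by score could have me screening for the wrong pathway. In Streptomyces, the true griseusin cluster can lose on every core gene while only its rival has auricin, a structural relative, among its top hits. I'll try tblastn with spinosyn forosamine enzymes, provisionally crediting the whole molecule to whichever candidate combines those homologs with a complete minimal polyketide synthase. Other labs' results are mixed, so I'll check both ketosynthase transcripts in matched producing and nonproducing cultures. My primers will target the cluster that alone rises with griseusin.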